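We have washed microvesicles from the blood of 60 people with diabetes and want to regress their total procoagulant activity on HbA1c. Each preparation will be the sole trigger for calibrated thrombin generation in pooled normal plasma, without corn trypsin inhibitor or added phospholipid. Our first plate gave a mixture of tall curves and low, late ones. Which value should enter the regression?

Start from how the curve forms.

1. Vesicles start coagulation weakly, and plasma tissue factor pathway inhibitor (TFPI) restrains tissue factor–VIIa, factor Xa and early prothrombinase. Weak samples therefore rise late, repeat poorly and may never finish.
2. The correction for alpha-2-macroglobulin-bound thrombin needs the finished tail. Without it, the area is unavailable and the peak is inflated.
3. Keeping these peaks distorts your slope, while dropping them removes the bottom of the range.

So block TFPI. Incubate the plasma, including that for calibrators, with inhibitory anti-TFPI antibodies for 15 minutes at 37°C, titrating from 100 µg/mL.

With that brake gone and the contact pathway open, background activation matters. Collect the pool in low-contact-activation citrate tubes, such as Sarstedt Monovette. Tube choice has thinner support, so verify that treated blanks stay flat.

Mix 70 µL plasma, 10 µL vesicles and 20 µL albumin-containing buffer, still omitting both additives. Warm, add calcium and substrate, and record for 90 minutes. Once weak samples finish, regress peak thrombin on HbA1c.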